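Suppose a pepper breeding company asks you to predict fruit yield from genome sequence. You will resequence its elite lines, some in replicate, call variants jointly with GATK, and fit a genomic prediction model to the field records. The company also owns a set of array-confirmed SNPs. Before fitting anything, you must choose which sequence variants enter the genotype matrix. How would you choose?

You might hand all the confirmed SNPs to variant quality score recalibration, which learns what good calls look like from examples. But remember that it learns from your sequencing annotations, and a real SNP can have terrible ones.

In domesticated and wild tomato, cleaning those examples and raising their prior slightly improves agreement with a hard-filtered benchmark, among the SNPs that methods dispute. Whether elite pepper benefits, or yield prediction improves, is an open question. So we borrow the recipe and test it.

First, inspect the markers in your own raw calls. Throw out any with QD below 2, FS above 60, MQ below 40 or SOR above 3. Next, declare the rest training and truth, with a 95% prior. Then apply the model to the raw callset at 99.9% sensitivity.

Now repeat, changing only to the uncleaned list. Do the newly admitted SNPs agree between replicates as well as shared SNPs of comparable frequency and missingness? If they do and there are many, assay a few and include the extras once confirmed. Otherwise, build your matrix from the cleaned run.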